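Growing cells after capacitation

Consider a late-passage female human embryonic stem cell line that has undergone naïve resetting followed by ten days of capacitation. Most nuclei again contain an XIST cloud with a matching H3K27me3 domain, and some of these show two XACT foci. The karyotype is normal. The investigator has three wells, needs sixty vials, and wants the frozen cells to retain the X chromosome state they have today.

The most important decision is to expand in E8. Carrying Wnt inhibition forward with XAF (XAV939, Activin A and FGF2) seems cautious, but it does not protect the inactive X. Expect roughly a tenth of cells to erode by three weeks in E8, and about twice that share in XAF, where XIST may later disappear altogether.

1. Reserve frozen cells, RNA and fixed coverslips as a baseline.
2. Plate on Geltrex in E8 under 5% oxygen, and feed daily.
3. Split with 0.5 mM EDTA or TrypLE, giving 10 µM ROCK inhibitor for 24 hours.
4. Measure XIST every few passages, and repeat all three stains near week three and at freezing.
5. Freeze at the earliest opportunity.

Nuclei with overlapping XIST and H3K27me3 pass even with two XACT foci, because XACT can outlast inactivation. Those with two foci and neither domain are eroded, whatever the karyotype.

These expectations have a narrow basis and can be checked by dividing one batch between media. E8 only delays erosion, and it restores neither lost silencing nor imprints erased by resetting.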